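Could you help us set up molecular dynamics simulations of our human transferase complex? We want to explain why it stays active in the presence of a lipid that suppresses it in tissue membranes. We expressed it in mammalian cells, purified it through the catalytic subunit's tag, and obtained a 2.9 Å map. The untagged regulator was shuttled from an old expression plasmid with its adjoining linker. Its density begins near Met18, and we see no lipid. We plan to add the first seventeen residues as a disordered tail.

Establish that the tail was in your sample before simulating it. The adjoining linker may have redirected initiation to Met18. That alone could explain the missing density, absent lipid and persistent activity, while leaving assembly and map quality untouched. The mechanism is plausible rather than proven, so I would test it this way.

First, remake the regulator plasmid with no inherited upstream bases. Retain its natural second residue and leave the terminus untagged. In parallel, make a version that begins at Met18, and sequence each from the promoter through the downstream junction.

Second, purify both and run them beside your remaining cryo-EM sample. The expected gap is 17 × 0.11, roughly 1.9 kDa, so choose a gel that resolves it. A doublet or comigration with the short version points to truncation. Use mass spectrometry for any ambiguity.

Third, measure specific activity and lipid dose response for both new complexes and the catalytic subunit alone.

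If recloning restores size and inhibition, collect a new map and simulate that. If your original sample proves full length, modeling a mobile tail is reasonable.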